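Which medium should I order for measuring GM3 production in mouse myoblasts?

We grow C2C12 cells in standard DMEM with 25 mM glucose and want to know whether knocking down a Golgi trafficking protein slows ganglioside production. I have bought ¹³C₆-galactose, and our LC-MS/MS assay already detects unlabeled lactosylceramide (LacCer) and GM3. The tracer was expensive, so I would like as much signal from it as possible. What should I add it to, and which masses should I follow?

The usual approach is to cut glucose so that it cannot dilute the tracer, but signal also depends on how much lipid the cells make. In human fibroblasts, both low-glucose and glucose-free DMEM reportedly give much poorer labeling than regular DMEM. The probable reason is that glucose supplies energy and building blocks that galactose replaces poorly.

Start with your existing 25 mM glucose medium, add 2.5 mM ¹³C₆-galactose, and skip starvation. The evidence is only qualitative, and myoblasts may differ, so first label for 24 hours at 0, 5 and 25 mM glucose with the tracer fixed. Compare labeled amount per milligram of protein alongside labeled fraction, as they can disagree. Do not dilute the glucose-restricted extracts beforehand, because they may be your weakest.

For singly charged LacCer and GM3, follow both unlabeled m/z + 6.02 and + 12.04, and add their signals. Cells convert labeled UDP-galactose to UDP-glucose, so both hexoses acquire label. In fibroblasts, expect M+12 to exceed two thirds of labeled product even in high glucose. Check that in your pilot too.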